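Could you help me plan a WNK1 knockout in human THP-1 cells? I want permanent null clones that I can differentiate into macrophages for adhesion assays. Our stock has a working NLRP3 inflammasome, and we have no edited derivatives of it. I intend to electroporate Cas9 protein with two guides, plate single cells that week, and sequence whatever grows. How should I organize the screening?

If you clone immediately and find no nulls, you could blame guides that worked perfectly well. In immortalized mouse bone marrow macrophages given lentiviral Cas9, Wnk1 nulls are not recovered while the NLRP3 inflammasome is intact, but they are recovered from lines lacking NLRP3, ASC or caspase-1. With human cells and electroporation, that is a risk to test before cloning.

Edit one pool at WNK1 and another at a neutral locus. Sequence both around days 3, 10 and 21, and blot for WNK1.

Poor editing in both pools means that delivery needs fixing. If WNK1 frameshifts remain plentiful and the protein stays depleted, clone as you intended. If only the WNK1 frameshifts are rare or falling, the first thing to try is a matched parent lacking one of those three inflammasome proteins, which you would have to make. Should that fail to rescue the edits, delete WNK1 acutely, just before the adhesion assay.

Set up the two pools now, and hold the single-cell plates until you have read them.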